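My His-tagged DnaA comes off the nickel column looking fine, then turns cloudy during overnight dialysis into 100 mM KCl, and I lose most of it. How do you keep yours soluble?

Low salt is the likeliest culprit, since DnaA aggregates readily in 100 mM KCl, especially without bound nucleotide. I'd change these things, in order:

1. Use a more protective buffer, such as 40 mM HEPES-KOH at pH 7.6, 300 mM potassium glutamate, 10 mM magnesium acetate, 2 mM DTT and 20% glycerol or sucrose.
2. Include 0.1 to 1 mM ATP with magnesium from lysis onward. Omit it if you need to load another nucleotide later.
3. Replace dialysis with a cold desalting column straight after elution, keeping the protein below about 1 mg/ml. Add 1 mM EDTA to magnesium-free fractions, or to the desalting buffer, to capture leached nickel.

To see what matters, desalt small portions into your old buffer, the new one, and the new one without ATP. Leave them overnight at 4 °C, spin for 15 minutes at top speed, and compare supernatants on a gel.

If it still precipitates, try 500 mM salt and dilute directly into your assays. The pellet can often be rescued by dissolving it in buffer containing 4 M guanidine hydrochloride and collecting the monomer by gel filtration in guanidine-free buffer, though you should check activity afterward.

Snap-freeze single-use aliquots the same day and store them at -80 °C.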